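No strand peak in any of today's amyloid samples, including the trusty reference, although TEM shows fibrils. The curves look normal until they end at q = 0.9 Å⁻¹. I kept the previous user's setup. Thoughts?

Your measurement stops short of the peak. The 4.7 Å strand spacing appears at q = 2π/d, or about 1.34 Å⁻¹, while a limit of 0.9 Å⁻¹ only reaches spacings down to about 7 Å. The previous user probably left the detector too far back, and nothing here suggests a problem with your samples.

1. Check the raw images and integration settings first. An inherited q limit or mask could be cutting off data you already have. If the detector extends beyond about 1.5 Å⁻¹, simply reintegrate. Make sure the calibration file matches today's distance and wavelength, too.

2. If the detector really ends at 0.9 Å⁻¹, move it closer or load the WAXS configuration. Aim for a maximum q of about 2 Å⁻¹, so that you have baseline beyond the peak. A little under half the current distance should do it. With Cu Kα, the peak falls at a 2θ of about 19°. If the distance is fixed, offset the detector or use a separate wide-angle one, if fitted.

3. Recalibrate the distance and beam center with silver behenate or LaB₆, check the beamstop alignment and update the mask.

4. Run your reference before the rest, along with fresh buffer in a matching capillary at the new geometry. Look for a fairly sharp peak near 1.34 Å⁻¹ on the rising flank of the water band, which peaks near 2 Å⁻¹. On a lab source, 10 to 30 minutes is a sensible first exposure for a concentrated sample.

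If the peak is weak once it is in range, pellet the fibrils or dry them into a stalk, since TEM needs far less material than WAXS does. If you can't change the geometry today, a dried pellet on a powder diffractometer, scanned over 5 to 30° with Cu Kα, is a good fallback.

Keep today's curves, as they still report on fibril cross-section and may show the roughly 10 Å sheet spacing near 0.6 Å⁻¹.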